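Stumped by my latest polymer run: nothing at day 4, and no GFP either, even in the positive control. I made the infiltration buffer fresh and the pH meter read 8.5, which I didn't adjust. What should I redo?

Remake the buffer at pH 5.6 and repeat the infiltration. Agrobacterium needs acidic conditions to induce its virulence genes, so pH 8.5 is the likeliest reason that both polymer and GFP failed. This run tells you nothing against your polymer constructs.

Use 10 mM MES and 10 mM MgCl2, and calibrate the meter before adjusting. Check the bottle too, because MES free acid starts acidic and needs KOH, whereas a reading of 8.5 suggests the sodium salt, which needs HCl, or the wrong buffer altogether. Add acetosyringone to 150 to 200 µM just before use. Resuspend fresh overnight cultures at your usual density, or a total OD600 of about 0.5, and leave them for two to three hours at room temperature.

Infiltrate young, expanded leaves on four- to five-week-old plants, including GFP alone on each plant. You should see fluorescence by day 2 or 3, so check that before committing to the polymer extraction. If you still have the old buffer, a GFP patch made with it will confirm the cause. If your polymer is cytosolic PHB, it builds up slowly and day 4 may be too early even with bright GFP. Unless that timing has worked for you before, re-infiltrate on day 5 and harvest around day 13.

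Should GFP stay dark at the right pH, make fresh acetosyringone, restreak from glycerol stocks on the correct antibiotics, and keep the plants at around 22 to 25 °C, since heat inhibits T-DNA transfer. A filter-sterilised 0.5 M MES stock, already at pH 5.6, will make future batches more reliable.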